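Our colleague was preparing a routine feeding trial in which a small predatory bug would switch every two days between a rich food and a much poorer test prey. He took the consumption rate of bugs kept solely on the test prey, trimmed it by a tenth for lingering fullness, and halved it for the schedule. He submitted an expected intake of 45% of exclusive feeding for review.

This estimate is probably about three times too high. His baseline comes from chronically hungry animals, whereas bugs given rich food can largely wait out a two-day gap, apparently on reserves. He should multiply the fraction of time with test prey by relative consumption during that time, starting near 0.3. That gives 0.5 × 0.3, or 15%, and prey-borne exposure probably falls similarly. Since the factor rests on limited evidence, he should check it by counting prey eaten under both regimes over several cycles.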